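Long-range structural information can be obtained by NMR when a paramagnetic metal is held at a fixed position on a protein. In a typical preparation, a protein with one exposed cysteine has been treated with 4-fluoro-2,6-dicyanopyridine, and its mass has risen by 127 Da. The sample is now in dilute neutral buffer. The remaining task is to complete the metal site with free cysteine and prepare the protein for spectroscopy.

Both nitriles must condense with cysteine, and rapid conversion requires salt as well as concentrated aminothiol. Related cyanopyridine ligations are a poor guide. With 10 mM cysteine overnight, expect essentially no reaction without salt and only one addition with it. Below 100 mM, the reaction tends to stop halfway.

Exchange the conjugate into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl. Incubate 50 µM protein for 30 minutes at 25 °C with **0.5 M cysteine and 300 mM NaCl**, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. These are final concentrations, and the TCEP prevents cystine precipitation.

The finished product is 335 Da heavier than the untagged protein, whereas a gain of 231 Da indicates one addition. Move to low-salt buffer only after confirming completion. Add 6850 M⁻¹ cm⁻¹ per tag to the extinction coefficient at 280 nm, and titrate to about 0.6 lanthanoid ions per tag.

Evidence for the salt effect is limited and qualitative. Time courses at several NaCl concentrations will show its size for a particular protein.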